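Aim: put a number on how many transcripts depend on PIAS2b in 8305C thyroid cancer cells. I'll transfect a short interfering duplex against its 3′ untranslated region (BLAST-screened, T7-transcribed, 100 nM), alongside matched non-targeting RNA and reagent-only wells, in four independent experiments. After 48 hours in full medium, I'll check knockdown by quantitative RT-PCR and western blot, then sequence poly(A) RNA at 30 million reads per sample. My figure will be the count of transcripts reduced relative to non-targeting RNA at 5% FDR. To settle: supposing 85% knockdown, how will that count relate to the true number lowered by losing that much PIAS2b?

Let's ask what this counting method assumes. It suits samples that differ by one perturbation, such as a clean deletion. Our duplex also acts like a microRNA: guide bases 2–8 can pair with many 3′ UTRs and lower those transcripts. BLAST doesn't exclude such short matches, and our non-targeting RNA has a different seed, so nothing cancels them.

Could that be negligible? At 100 nM we'd roughly expect tens to hundreds of modestly repressed transcripts, plus downstream changes, including any from altered growth. That could rival the whole PIAS2b response. These changes reproduce in all four experiments, so they pass the FDR threshold, and confirming 85% knockdown says nothing about their cause.

T7 products can also trigger RIG-I through their 5′ triphosphates. An identically made control should cancel much of that, which we can check from interferon-stimulated genes. We'll also miss some small true decreases, but we can't rely on those balancing the extras.

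So our count will probably overstate the true number, possibly severalfold. We should look for seed-match enrichment among the reduced transcripts, lower the dose, and count those that also fall with an independent duplex or recover when we express PIAS2b without its 3′ UTR.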